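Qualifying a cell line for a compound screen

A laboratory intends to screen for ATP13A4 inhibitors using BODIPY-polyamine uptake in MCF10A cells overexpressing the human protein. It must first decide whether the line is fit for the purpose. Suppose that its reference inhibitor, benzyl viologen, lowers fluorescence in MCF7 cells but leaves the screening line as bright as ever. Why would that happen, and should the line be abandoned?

Uptake in this line does not detectably respond to benzyl viologen, although ATP13A4 increases it tenfold or more. The drug might block a cell-type-specific step upstream of ATP13A4, or a different transporter in MCF7 cells, but neither idea has been tested.

In either case, the spermidine analog MGBG reduces the line's uptake. Apply 10 µM for 30 minutes before 2 hours with 1 µM probe, and monitor viability. Since inhibition may be partial, define the ATP13A4-dependent signal against inactive D486N overexpressers. Keep the line and make MGBG the screen's reference inhibitor.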